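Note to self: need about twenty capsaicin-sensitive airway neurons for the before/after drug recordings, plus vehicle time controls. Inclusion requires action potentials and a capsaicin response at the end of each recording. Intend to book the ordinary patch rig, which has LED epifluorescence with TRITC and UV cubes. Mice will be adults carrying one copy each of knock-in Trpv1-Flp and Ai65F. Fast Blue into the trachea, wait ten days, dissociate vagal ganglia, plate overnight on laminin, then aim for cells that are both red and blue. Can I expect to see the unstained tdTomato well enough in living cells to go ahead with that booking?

The red light you see will come from tdTomato driven by the CAG promoter at Rosa26, once Flp has removed the stop cassette. Its brightness therefore does not depend on how strongly a neuron expresses Trpv1. Ai65F needs only Flp, so there is no missing Cre requirement, and one reporter copy normally gives ample native fluorescence. In adults the protein has had plenty of time to accumulate, and intact cells will retain it and keep making it overnight. A TRITC cube suits tdTomato, while the UV cube suits Fast Blue, with little opportunity to confuse the two.

You want red and blue together to mean a capsaicin-sensitive airway neuron, which asks a little more of the colors. Red records Trpv1 expression at some point in the cell's history, and some sensory neurons express it during development and later turn it off. That would matter if color alone determined inclusion. You require action potentials and a capsaicin response from every cell, however, so those neurons will cost some recording time without entering the dataset. Incomplete Flp recombination would leave some sensitive neurons unmarked, which reduces the available pool but does not dim the ones that have recombined.

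Blue records uptake of tracer delivered into the trachea. Ten days is a reasonable interval for transport to the vagal ganglia, and Fast Blue persists well through dissociation and overnight culture. Only a minority of neurons will carry it, but capsaicin-sensitive cells make up a substantial share of vagal airway afferents. Twenty recordings plus vehicle controls is a realistic target across several preparations. Giving capsaicin last also keeps its desensitizing effects out of the before and after comparison, and the time controls account for rundown.

Nothing here calls for antibody enhancement, a confocal microscope or a separate visibility trial. You can expect to see the unstained tdTomato clearly enough to select living cells, so book the ordinary patch rig and proceed as planned.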